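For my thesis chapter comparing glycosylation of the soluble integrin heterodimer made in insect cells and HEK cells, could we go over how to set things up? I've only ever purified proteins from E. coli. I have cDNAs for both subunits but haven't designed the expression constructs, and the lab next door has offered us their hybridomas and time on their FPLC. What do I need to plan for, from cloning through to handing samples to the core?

Use identical ectodomains in both hosts so that differences reflect the cells. Truncate each subunit before its transmembrane segment, include signal peptides, and add a cleavable C-terminal acid/base coiled coil, with His on one chain and Twin-Strep on the other.

Coexpress in Expi293F (avoid GnTI-deficient cells) and in Sf9 or High Five using baculovirus. Pilot 30 mL before scaling up, expecting around a milligram per liter and allowing three months.

Purify from the medium by nickel, Strep-Tactin and SEC, keeping 1 mM calcium and magnesium present. Buffer-exchange insect medium first, since it strips nickel. The hybridomas, if they recognize your heterodimer, offer a folding check. Stick to tag purification for both hosts, though, because a conformation- or glycan-dependent antibody may select a subpopulation and skew glycan occupancy, even at sites far from its epitope.

Ask the core now about glycopeptide analysis, budgeting 50 µg from each of three independent preps per host. Mention that insect core α1,3-fucose blocks PNGase F.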